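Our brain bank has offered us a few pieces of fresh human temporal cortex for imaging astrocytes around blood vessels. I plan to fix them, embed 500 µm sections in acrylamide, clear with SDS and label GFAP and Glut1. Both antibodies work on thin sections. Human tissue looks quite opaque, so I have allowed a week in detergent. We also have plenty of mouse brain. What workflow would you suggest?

Budget about two days in detergent, and let staining depth decide the final figure. In mouse sections this thick, labeling is at its best after one to two days and recedes by the third, probably because SDS damages epitopes. A week could spoil your samples while making them look better.

Work out the conditions on three mice, prepared exactly as the human pieces will be.

1. For your baseline, fix for 48 hours at 4°C in 4% paraformaldehyde (PFA) and embed in PFA-free 4% acrylamide. Clear for 48 hours at 37°C in 200 mM SDS with 20 mM each of sodium borate and sodium sulfite, pH 8.5–9.
2. Give sections a day in PBS with 0.2% Triton X-100, followed by an hour at 50°C in the same buffer. Don't boil them in citrate.
3. Make variants that differ in one respect. One-day and three-day clearing matter most. Also try changing the heating, staining temperature and gel PFA, although PFA tends to impair both your markers.
4. Apply antibody, ideally conjugated, at 5 µg/mL and room temperature unless that is the variable. Allow only 18–24 hours so that poor penetration shows.
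5. Collect full-depth stacks with the same settings. Mask the labeled structures in each plane, and take the inside mean minus the outside mean.
6. Compare how deep each curve runs before dropping to half its peak. Distrust a flat but dim curve, since tissue that has lost epitopes lets antibody travel farther.
7. Merge the helpful changes, staining the markers separately if their needs conflict.

This window comes from a handful of antibodies and has not held in every lab. Spend one human section on a three-day stain to verify specificity and central labeling before committing the rest. If you later receive long-fixed tissue, repeat the time series.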